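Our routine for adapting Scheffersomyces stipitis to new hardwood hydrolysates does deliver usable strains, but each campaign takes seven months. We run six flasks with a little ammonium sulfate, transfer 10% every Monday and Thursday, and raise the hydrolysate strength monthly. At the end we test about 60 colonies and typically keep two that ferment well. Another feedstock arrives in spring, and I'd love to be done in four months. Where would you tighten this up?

The biggest saving is in raising the strength as soon as the cultures are ready. Your routine gives only 3.3 generations per transfer, under seven a week, and probably applies little selection by the end of each month. Four months looks realistic with these changes:

1. Start from your best adapted strains. In week one, compare them with the parent across 20 to 80% new hydrolysate, then found your six lines from the best two or three, at a strength that roughly halves growth rate.

2. Check nutrition and pH that same week. Ammonium sulfate alone acidifies the medium and supplies no vitamins. Try about 2 g/L urea with 1.7 g/L yeast nitrogen base lacking ammonium sulfate and amino acids, at pH 5.5 to 6. If final OD rises clearly, your medium has been limiting growth. Also try 10 g/L yeast extract and compare residual xylose, since lean cultures that stop before using xylose are probably selected mainly for survival and short lag. That is a risk with engineered Saccharomyces and may not apply to S. stipitis. If only yeast extract gets the xylose finished, give it to about four of your six lines.

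3. Transfer 2 to 3% at most, aiming for a starting OD600 of 0.1 or less early on, since dense inocula withstand inhibitors without adapting. Do so in late exponential growth, once xylose is largely consumed, ideally three times a week. That gives about 16 generations weekly if growth keeps up, so ten weeks approaches a whole current campaign. If you're tied to Monday and Thursday, 1% gives about 13.

4. Raise the strength by about ten percentage points whenever two successive passages reach your target OD on time. Keep the previous flask as a fallback and freeze at each step.

5. Measure xylose and ethanol every two weeks in a small oxygen-limited fermentation. Keeping two colonies in 60 suggests you're mostly selecting for aerobic growth. Drop poor lines, and if all ferment poorly, use fuller flasks at 100 to 150 rpm.

6. Screen about 30 colonies from the best fermenting lines at week six, and again at week eleven, stopping early if one meets your target. Screen with only your process supplements, as some isolates evolved with yeast extract may do poorly without it, and rank by xylose use and ethanol before lag. Use weeks 12 to 16 to confirm the winners in your process medium, after ten generations without hydrolysate.

If the lines stall for three weeks, overlime or charcoal-treat the hydrolysate and carry on. You can also settle the medium and aeration on your current feedstock before spring.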